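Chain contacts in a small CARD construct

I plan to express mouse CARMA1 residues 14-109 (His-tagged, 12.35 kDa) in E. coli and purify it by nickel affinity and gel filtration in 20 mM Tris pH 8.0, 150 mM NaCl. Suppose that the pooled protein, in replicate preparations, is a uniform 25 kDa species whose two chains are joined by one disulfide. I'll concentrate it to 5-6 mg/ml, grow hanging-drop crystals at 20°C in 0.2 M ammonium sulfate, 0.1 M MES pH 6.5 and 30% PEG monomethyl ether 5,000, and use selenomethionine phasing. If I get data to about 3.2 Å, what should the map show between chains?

Let's start with what the map responds to, which is electron density averaged over the crystal. Two bonded sulfurs sit about 2.05 Å apart, so at 3.2 Å we won't resolve them individually, but we should see a continuous bridge between cysteine side chains. With no bond, we would expect separate side chains, with sulfurs roughly 3.5 Å or more apart. Blurring can make those look connected, so we use the selenium sites to fix the sequence register and check the bridge in an omit map.

Could crystallization itself create the link? Close packing and days in air can oxidize neighbouring cysteines, and that would matter if we started with monomer. But our protein is already a uniform, disulfide-linked 25 kDa species, matching two 12.35 kDa chains, before it enters the drop. To show us a different linkage, the crystals would have to select a rare species or reshuffle the bond. With no added thiol and a pH of 6.5, where exchange is slow, that is unlikely.

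Could we lose the bridge instead? X-rays cleave disulfides, and selenium phasing can require a substantial dose. At ordinary cryogenic doses, though, we would expect weakened sulfur density at worst, with the chains still held in place, and the earliest frames would show it best. We should also keep the selenomethionine protein in the same reductant-free buffer.

So we should see two helical CARD folds joined by one bridge of density between a cysteine on each chain, most likely the same residue in both, across an approximate or exact twofold axis. If that axis is crystallographic, we will need to generate the symmetry mate to see the partner. This is the dimer we purified. Whether it also forms in full-length CARMA1 in the reducing cytosol is a separate question, since it could have oxidized after lysis.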